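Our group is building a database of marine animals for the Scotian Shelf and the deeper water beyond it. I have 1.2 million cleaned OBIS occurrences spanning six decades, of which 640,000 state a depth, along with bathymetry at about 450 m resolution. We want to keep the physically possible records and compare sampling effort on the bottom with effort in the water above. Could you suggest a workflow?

A bottom sample lies exactly where a seafloor filter cuts, so a minor error in depth, position or grid can make it look impossible. That may explain why deleting by pixel can take about half of depth-bearing records, mostly over the shelf, and leave only around one in twenty classed as benthic.

1. Divide the region at 500 m and exclude deeper records positioned on the shallow side. Expect far below 1%, and report this figure by itself.
2. Assign depthless occurrences to zones by position, flagging them for coverage analyses.
3. For the others, calculate d = sample depth − grid depth, positive downward, and choose a tolerance t from reported depth accuracy. Call d < −t planktonic and |d| ≤ t benthic.
4. Hold back d > t without deleting it, and report that total separately. Count coastal records lacking pixels too.

The evidence on these losses is mixed, so pilot this on randomly chosen records. Vary t, and tabulate the withheld records by provider, station, decade and zone before comparing effort.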